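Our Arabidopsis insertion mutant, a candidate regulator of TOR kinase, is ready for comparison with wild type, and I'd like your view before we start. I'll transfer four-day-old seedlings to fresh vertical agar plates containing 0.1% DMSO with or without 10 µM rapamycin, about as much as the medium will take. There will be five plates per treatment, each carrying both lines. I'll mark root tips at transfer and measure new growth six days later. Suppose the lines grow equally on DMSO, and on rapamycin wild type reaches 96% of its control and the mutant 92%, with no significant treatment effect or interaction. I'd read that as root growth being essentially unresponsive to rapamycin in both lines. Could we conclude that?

The measurement is total root extension over six days. A value near the control could arise because roots tolerate rapamycin, because little active drug reaches them, or because an early inhibition is diluted by later normal growth.

The matched DMSO controls account for solvent, shared plates give both lines the same exposure, and marking tips removes differences in starting length. None of these establishes that the drug was active.

Real insensitivity is plausible. Rapamycin inhibits TOR through a complex with FKBP12, and the Arabidopsis protein supports this poorly. However, 10 µM is only the nominal concentration. Near its solubility limit rapamycin may precipitate, and it can degrade in warm agar and over days in an aqueous, illuminated plate. With neither line responding, nothing in the experiment distinguishes failed exposure from tolerance.

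Fading exposure could conceal a substantial response. At a constant underlying growth rate, 25% inhibition for one day followed by full recovery gives about 96% of control, and the same inhibition for two days gives about 92%. Because young roots accelerate, early inhibition would be diluted further still. The proposed figures therefore fit both near indifference and a real but transient response. Nor does nonsignificance establish absence, since with five plates per treatment the confidence interval around an 8% reduction may include a meaningful effect.

The result would show only that no effect on six-day extension was detected on these plates, leaving both responsiveness and the mutant's role in TOR signalling open. The comparison should proceed with two additions. A rapamycin-sensitive line, such as one expressing yeast FKBP12, should share the plates, and root tips should be marked daily. If that line stays inhibited while the intervals for both test lines exclude a meaningful reduction, early and late, then essentially unresponsive under these conditions is a justified reading.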